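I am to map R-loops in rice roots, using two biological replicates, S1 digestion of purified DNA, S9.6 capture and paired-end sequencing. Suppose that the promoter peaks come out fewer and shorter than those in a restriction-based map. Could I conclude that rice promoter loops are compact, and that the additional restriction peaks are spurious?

That reading assumes that my trimming removes only what surrounds the target. If a treatment also wears away the target, features shrink or vanish, and damage looks like improved resolution. Here the target is the hybrid that S9.6 must bind. With Arabidopsis DNA, S1 weakens enrichment at known peaks, and it also misplaces a synthetic boundary, possibly by attacking hybrids. I suspect the same in rice, so I could be dismissing real loops and trusting false edges.

Before concluding anything, I should use mung bean nuclease, which removes the displaced strand and cuts junctions while largely sparing hybrids. I will titrate around 5 U per 100 µl, overnight at 37 °C, beside a restriction library. The dose to keep should sharpen the edges while retaining known peaks on their original strands.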